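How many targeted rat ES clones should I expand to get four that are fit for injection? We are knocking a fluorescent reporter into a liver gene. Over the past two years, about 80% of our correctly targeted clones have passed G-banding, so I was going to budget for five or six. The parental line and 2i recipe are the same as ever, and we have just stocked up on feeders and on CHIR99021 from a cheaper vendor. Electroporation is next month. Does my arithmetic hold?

Budgeting from 80% could leave you well short, because that rate belongs to your previous CHIR99021. Another vendor's product, even at the same stated purity, can double aneuploidy or worse in about three passages while the cells grow normally. You might then need 1.5 to 3 times as many clones. How often vendors differ is unknown, so measure yours first.

Keep the parental stock frozen. Divide one karyotyped vial between old and new inhibitor, with everything else identical, for at least three passages. Score about 55 G-banded metaphases from each, blind. Subtract the new euploid fraction from the old, and attach a 95% margin of 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new], where p is the euploid fraction and n counts metaphases.

Adopt the cheaper product only if it meets your injection threshold and the interval rules out an unacceptable drop. Otherwise, target in the old one. Then divide four by the fresh euploid fraction for your chosen medium, assuming clones follow the bulk culture. Add spares, and karyotype each clone before injection.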